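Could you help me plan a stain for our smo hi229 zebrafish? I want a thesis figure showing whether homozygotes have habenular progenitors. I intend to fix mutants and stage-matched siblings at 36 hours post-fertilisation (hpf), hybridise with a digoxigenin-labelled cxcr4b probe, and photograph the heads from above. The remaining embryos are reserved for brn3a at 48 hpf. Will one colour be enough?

Yes, one colour will do. The time to distrust this marker is around 28 hpf, when habenular expression has barely begun and two patches flanking the midline can make a smo mutant look normal. Your embryos will be at 36 hpf. By then wild types have strongly labelled lateral habenular domains, so a missing domain is easy to recognise without a second probe.

Process both groups with the same probe batch and development time. Look at the siblings first to establish the normal size and position of the domains, which lie to either side of the pineal. Then record the left and right domains of each mutant as normal, reduced or absent, without counting the pineal itself. Accept a negative only if that embryo has cxcr4b in the eye, bearing in mind that mutant eyes may stain more faintly.

Use your reserved embryos to confirm the result at the level of habenular neurons, with brn3a in the tectum as the staining control. Go ahead with the experiment as you have designed it.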